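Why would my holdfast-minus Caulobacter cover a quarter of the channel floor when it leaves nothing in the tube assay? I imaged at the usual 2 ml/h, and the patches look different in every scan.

Those are most likely unattached cells lying on the floor. Patches that change between scans are moving, and 2 ml/h in a typical flow channel is too gentle to clear settled cells. The tube assay includes a wash, so it only reports cells that hold on.

Take a time-lapse of one field for a minute or two, then raise the flow ten- to twentyfold for five minutes and image it again, with wild type alongside. The rate needed depends on your channel, so step it up if cells still drift, stopping short of tearing the wild-type biofilm. Loose cells will jiggle, drift and wash away, while cells anchored by a holdfast stay put. If the mutant clears, your assays agree and nothing is wrong with the strain. Make that rinse identical for every channel, avoid bubbles, and count only cells that stay in place in consecutive frames. You can also image the ceiling, where cells cannot settle.

If some patches remain, stain with fluorescent wheat germ agglutinin, at around 5 µg/ml for 15 minutes. Bright polar spots or rosettes mean that holdfast is present, so restreak from the freezer, verify the genotype and replace the tubing in case of wild-type carryover. Check which gene is affected too, since anchoring mutants still make holdfast and shed it. Persistent patches without staining may be dead cells, so check with SYTO 9 and propidium iodide. Live ones suggest weak adhesion through pili or other surface structures, which you can quantify by increasing the flow in steps and recording the fraction left.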